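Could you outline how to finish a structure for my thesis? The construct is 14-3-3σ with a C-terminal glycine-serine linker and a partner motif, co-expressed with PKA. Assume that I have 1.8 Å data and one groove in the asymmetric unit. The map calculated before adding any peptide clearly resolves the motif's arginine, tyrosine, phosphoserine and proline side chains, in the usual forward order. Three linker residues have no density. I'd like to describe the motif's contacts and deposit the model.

You can build the intended motif and refine it as usual. The bound residue comes into question in these fusions when the groove density is too vague to identify, leaving room for a linker serine running backwards to be mistaken for the motif. Your map shows the motif's own side chains in forward order, and it was calculated before any peptide could bias it. That settles the assignment.

1. Complete the 14-3-3σ domain first, correcting its side chains and any misplaced loops. Keep the same free reflections throughout refinement.

2. Place the phosphoserine in its density and extend the motif in both directions as far as the map supports. A known complex is a reasonable starting model, provided that you adjust it to your density.

3. Number the residues to match your construct, and record how they correspond to the full-length partner. Leave the three invisible linker residues out of the coordinates. Flexible tethers often lack density, and the gap does not weaken an identification made from side chains.

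4. Refine coordinates and B factors with standard phosphoserine restraints, alternating with manual rebuilding. Add waters and well-supported buffer components once the protein model is stable.

5. Run the normal validation, covering the working and free R factors, backbone geometry, rotamers, clashes and local fit to the density.

6. List the hydrogen bonds and salt bridges made by the phosphate, then those made by the peptide backbone. Describe the packing of the tyrosine and proline, and distinguish contacts within the groove from lattice contacts.

7. Make the thesis figure by displaying your original peptide-free map around the finished motif, with the contour level stated in the legend.

Then deposit the coordinates and structure factors with the full construct description, and report the intended phosphoserine as bound in the normal forward orientation.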